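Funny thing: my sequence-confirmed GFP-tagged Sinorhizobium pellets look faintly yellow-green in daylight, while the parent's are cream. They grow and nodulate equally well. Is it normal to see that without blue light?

Yes, that's normal for a strain that expresses GFP well. Daylight contains the blue wavelengths that excite GFP, so the protein fluoresces a little on your bench. It also absorbs some of that blue light, which makes it look yellowish. In a culture the effect is usually too dilute to notice, but a pellet packs billions of cells together against a cream background, and you get just the faint yellow-green you describe.

It is most obvious with bright variants, strong constitutive promoters and multicopy plasmids. The shade can vary between preparations with growth stage, pellet size and aeration, since GFP needs time and oxygen to mature. A paler pellet on another day therefore wouldn't necessarily mean anything had changed in the strain.

With the construct confirmed by sequencing, and growth and Nod phenotype matching the parent, there is nothing to fix and you can carry on with your experiments. The color is even a handy informal check that you have spun down the right strain.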